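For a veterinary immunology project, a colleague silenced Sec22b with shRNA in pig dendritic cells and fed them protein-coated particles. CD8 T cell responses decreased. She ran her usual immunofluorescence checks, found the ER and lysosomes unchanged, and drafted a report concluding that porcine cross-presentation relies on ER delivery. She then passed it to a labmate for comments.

The conclusion is premature because her panel omits IRAP/syntaxin 6 storage endosomes. These can be almost gone in Sec22b-silenced cells that pass both her checks, and a lack of IRAP alone makes phagosomes mature early and cross-presentation suffer. She should label both proteins together with Sec22b, using antibodies validated for pig, and image controls and knockdowns identically. Plotting each cell's marker intensities against its Sec22b will show whether they decline together. If so, the report must allow either explanation. This concern derives from one hairpin in mouse cells, so any loss also needs confirmation by rescue.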